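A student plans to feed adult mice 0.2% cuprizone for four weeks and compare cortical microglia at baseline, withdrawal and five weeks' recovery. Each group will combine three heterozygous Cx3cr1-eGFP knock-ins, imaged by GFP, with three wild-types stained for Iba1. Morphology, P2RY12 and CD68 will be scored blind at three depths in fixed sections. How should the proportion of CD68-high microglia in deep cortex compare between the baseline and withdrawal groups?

The eGFP knock-in replaces one Cx3cr1 allele, so half the mice have reduced dosage of the fractalkine receptor, which helps regulate microglial responses. Heterozygotes retain a working copy, however, and still mount a microglial response to cuprizone. GFP and Iba1 also label almost the same cells in cortical parenchyma. Because each group contains three mice of each line, a constant difference in labelling cancels, and a modest difference in responsiveness would alter the size of the increase. To erase it, the reporter mice would have to respond strongly in the opposite direction, which is implausible. Pooling is reasonable for this comparison.

The proportion of CD68-high microglia in deep cortex should be clearly higher at withdrawal than at baseline. Resting cortical microglia generally contain only small CD68-positive puncta. Four weeks of cuprizone kills oligodendrocytes and damages myelin, which is abundant in the deep layers. Microglia engulf that debris and expand their CD68-positive lysosomal compartment, typically while developing larger cell bodies, shorter processes and weaker P2RY12 staining.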